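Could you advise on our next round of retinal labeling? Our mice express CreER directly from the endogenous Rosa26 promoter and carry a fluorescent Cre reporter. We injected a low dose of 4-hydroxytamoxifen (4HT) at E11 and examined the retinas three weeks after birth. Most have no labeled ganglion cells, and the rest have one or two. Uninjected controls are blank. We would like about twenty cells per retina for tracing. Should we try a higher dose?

Yes, raise the 4HT dose stepwise, keeping the injection at E11. Blank retinas can resist higher doses when CreER depends on a Tet-responsive promoter, which may become silenced unless doxycycline activates it early in embryogenesis. Your CreER comes directly from the Rosa26 promoter, so that problem does not arise and doxycycline has no role. Try roughly twofold increments within the range your dams tolerate, with several litters per dose. Keep the uninjected controls, and choose whichever dose gives the most retinas with separate, traceable cells.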